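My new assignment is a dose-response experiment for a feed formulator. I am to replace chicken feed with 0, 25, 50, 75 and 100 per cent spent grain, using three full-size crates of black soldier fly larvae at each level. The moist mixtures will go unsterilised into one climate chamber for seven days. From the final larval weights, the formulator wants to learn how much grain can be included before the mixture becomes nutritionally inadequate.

Most people would first regress final weight on grain percentage and call any downturn a nutritional limit. But grain heats early and chicken feed late, and their cores can differ by over 20 °C midweek while matching at harvest. My blends may therefore form a temperature series too.

I'll probe every crate's core and edge daily. Whether heat stunts larvae on grain is unsettled, because fibre could both insulate and resist digestion. Wherever temperature curves diverge beyond replicate scatter, I'll label the response as the blend plus the conditions it generates, and quote no nutritional limit.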